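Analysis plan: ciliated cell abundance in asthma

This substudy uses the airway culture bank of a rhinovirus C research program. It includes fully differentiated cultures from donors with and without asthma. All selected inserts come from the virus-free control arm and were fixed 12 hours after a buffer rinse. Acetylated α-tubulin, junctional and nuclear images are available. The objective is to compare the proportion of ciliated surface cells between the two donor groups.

We will use standard apical tuft scoring. A blinded reader will calculate tufted cells divided by all surface cells, and groups will be compared using one value per donor.

Identification by FOXJ1, with cilia recorded separately, is warranted when rhinovirus C infection may have dispersed apical tubulin in cells that remain FOXJ1-positive. These mature inserts received no virus, so that source of misclassification is absent. Reports of the effect vary between laboratories, and anyone extending this plan to infected inserts should first check for excess tuftless FOXJ1-positive cells relative to controls.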